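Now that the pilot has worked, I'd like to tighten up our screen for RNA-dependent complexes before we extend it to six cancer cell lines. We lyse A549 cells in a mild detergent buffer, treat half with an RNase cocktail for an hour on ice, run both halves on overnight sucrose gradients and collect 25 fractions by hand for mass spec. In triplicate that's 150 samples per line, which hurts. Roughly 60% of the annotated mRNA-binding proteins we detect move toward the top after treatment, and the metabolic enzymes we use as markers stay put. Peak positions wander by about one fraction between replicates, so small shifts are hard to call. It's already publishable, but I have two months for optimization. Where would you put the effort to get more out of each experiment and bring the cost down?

Your screen is behaving well, so I'd put the effort into reproducible fractionation first and fewer mass spec runs second.

- Spend two weeks on the wandering peaks. Use a gradient maker, borrow a piston fractionator, fix the load and spin each treated sample beside its control. Align profiles on your stationary enzymes and score shifts in center of mass, which can resolve less than one fraction.

- Merge neighboring pilot fractions computationally and see which hits survive. If 12 bins suffice, you drop to 72 samples per line. Keep all three replicates.

- Test plate-based SP3 digestion and 20 to 30 minute DIA runs on leftover pilot material, loading equal volumes with a spike-in. If instrument time dominates your bill, consider TMTpro, where nine bins per condition fit one replicate pair into an 18-plex at some cost in resolution.

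- Run one comparison with a stronger digest that includes RNase I, checking a few mRNAs by RT-qPCR. Some compact mRNPs resist RNase A unless digested in high salt. How many is unclear, so check cheaply by blotting gradients for a few nonshifters after digestion at 450 and 600 mM NaCl, each with a no-RNase control because salt alone breaks some complexes. A 60% shift rate is reasonable, so keep your conditions if little changes, but don't label nonshifters RNA independent, since some RNA may be protected.

Reserve the last three weeks for running the final protocol on A549 and one new line. Freeze a large batch of A549 reference digest, and spread each line's replicates across spins so that batch effects don't look like biology.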